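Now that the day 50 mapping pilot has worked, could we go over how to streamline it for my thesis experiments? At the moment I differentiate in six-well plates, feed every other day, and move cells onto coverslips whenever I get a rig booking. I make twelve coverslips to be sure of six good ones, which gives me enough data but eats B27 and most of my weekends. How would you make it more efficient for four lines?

I'd first fix the replating day at about day 15 (12 to 18) and age the cells to day 50 on their coverslips. Unpurified cultures moved after roughly day 20 can reconnect poorly and conduct unevenly, which may explain your losses. The cutoff is approximate and purified cells often tolerate later plating, so compare with your current timing in one batch.

Then separate differentiation from mapping by banking cells. Make three independent differentiations per line, check cTnT, and freeze around day 15 at about 5 million per vial. Confirm that one thaw, plated straight onto coverslips, maps like your pilot, then thaw all four lines together for each run so that day effects don't masquerade as line differences. If a line recovers poorly, run all four fresh in staggered blocks.

Once cells are beating and any selection is finished, feed Monday, Wednesday and Friday, using 2 to 3 mL per well and 4 mL on Friday. Starting CHIR on a Monday puts the usual 48-hour changes on weekdays too. If medium is yellow after the weekend, increase Friday's volume.

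Book a recurring rig slot and plate a fixed five weeks beforehand, since time on the coverslip affects conduction. Drop to eight coverslips per line, then six as your success rate improves. Four good ones per batch is usually plenty, because independent differentiations give you the statistical power.

Check any remaining failures. Gaps call for counting viable cells and seeding in a droplet before topping up, while peeling often improves on plastic coverslips (check their background fluorescence). Keep the pilot's medium, since cheaper recipes can shift electrophysiology, and save B27 by thawing only what each booking needs.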